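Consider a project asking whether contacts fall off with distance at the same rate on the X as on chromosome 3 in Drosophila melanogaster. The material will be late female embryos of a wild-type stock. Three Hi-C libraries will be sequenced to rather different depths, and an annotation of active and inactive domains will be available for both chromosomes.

Comparing the X with an autosome needs a pairing control when the X has no partner, as in late male embryos. These embryos are female, so both chromosomes have paired homologs and the ordinary analysis applies.

Downsample the raw reads to equal coverage and balance each chromosome separately. Fit log median contact signal against log separation over 50–375 kb. Because active chromatin decays more slowly, compare active domains with active ones and inactive with inactive. Report any slope difference that exceeds replicate variation as a difference in folding between the chromosomes.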